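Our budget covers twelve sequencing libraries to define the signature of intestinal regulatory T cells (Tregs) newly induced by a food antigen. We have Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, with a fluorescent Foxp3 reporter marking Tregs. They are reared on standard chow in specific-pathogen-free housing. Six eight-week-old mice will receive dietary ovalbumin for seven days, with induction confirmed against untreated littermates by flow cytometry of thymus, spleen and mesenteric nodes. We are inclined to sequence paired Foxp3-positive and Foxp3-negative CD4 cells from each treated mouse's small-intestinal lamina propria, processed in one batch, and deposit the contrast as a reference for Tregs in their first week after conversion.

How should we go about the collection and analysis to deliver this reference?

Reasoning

Rag deficiency prevents endogenous receptor rearrangement, so these mice should make essentially no thymic Tregs. It is tempting to conclude that every Treg found after feeding must be under a week old. However, a single receptor can recognize more than one peptide, and standard chow and specific-pathogen-free housing supply food and microbial antigens for weeks before you begin. Cross-reactive stimulation in the intestine, where TGF-β and retinoic acid favour conversion, could establish resident Tregs while thymus, spleen and even mesenteric nodes look nearly empty, although results on this differ between laboratories.

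Your reporter shows Foxp3 expression regardless of when it began, and your controls omit the tissue you will sequence. If untreated lamina propria held 2,000 Tregs and treated tissue held 6,000, a third of your sample could be older cells, or more if ovalbumin made them divide. Bulk sequencing could not separate them. I cannot say that such a population exists in your colony, but it is plausible enough to threaten the first-week label.

Tissue digestion induces stress genes, but both fractions share one digest, so pairing should largely cancel that. Ovalbumin also stimulates the Foxp3-negative cells, which is acceptable because subtracting shared activation helps isolate the Treg programme. Six pairs should be adequate for the major differences.

Before committing any libraries, add small-intestinal lamina propria to the flow cytometry of untreated and treated littermates, comparing absolute Treg numbers after identical processing with Peyer's patches removed. If the untreated count is negligible, sort your six pairs as live, CD4-positive, KJ1-26-positive cells split by reporter, prepare them together from matched cell numbers, and model expression by mouse and Foxp3 status with false discovery control. If it is substantial, transfer naive, reporter-negative cells from these mice into congenically distinct recipients, feed for seven days and sort the same pairs from donor cells, pooling recipients as needed. Either way, your twelve libraries will then describe cells whose time since conversion you can defend.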